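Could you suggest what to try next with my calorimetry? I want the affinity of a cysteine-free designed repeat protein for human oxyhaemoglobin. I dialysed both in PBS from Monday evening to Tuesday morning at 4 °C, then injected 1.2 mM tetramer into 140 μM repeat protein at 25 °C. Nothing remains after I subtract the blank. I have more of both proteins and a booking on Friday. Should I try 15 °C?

First, dialyse fresh portions of both proteins with 1 mM β-mercaptoethanol, freshly added to the PBS. Without reductant, a night at millimolar concentration can leave oxyhaemoglobin unable to bind despite refrigeration. Oxidative damage is the likely, though unproven, explanation, and neither a cooler run nor late addition of reductant can be trusted to undo it.

On Friday, repeat at 25 °C and subtract a haemoglobin-into-dialysate blank. Cross-check by promptly titrating 600–800 μM repeat protein into 20–40 μM haemoglobin, both freshly gel-filtered. Try 15 °C only if traces stay flat while a known binder works.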